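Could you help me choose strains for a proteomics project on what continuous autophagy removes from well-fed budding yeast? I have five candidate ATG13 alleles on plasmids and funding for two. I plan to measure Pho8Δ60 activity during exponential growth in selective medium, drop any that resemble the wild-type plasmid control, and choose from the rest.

That filter could discard an active allele, since dividing cells can show barely any extra signal. Before dropping one, compare it with the control after four hours in 200 mM hydroxyurea, alongside untreated and nitrogen-starved portions. Plasmid-borne Atg13-44A rises strongly under this arrest while wild type stays at baseline, though your alleles may differ. Growth probably dilutes the activated enzyme, but the drug might also stimulate the mutant, so these values do not measure untreated flux. Shortlist alleles that rise while the control stays flat, and fund those that also exceed it without drug, in activity or autophagic bodies.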